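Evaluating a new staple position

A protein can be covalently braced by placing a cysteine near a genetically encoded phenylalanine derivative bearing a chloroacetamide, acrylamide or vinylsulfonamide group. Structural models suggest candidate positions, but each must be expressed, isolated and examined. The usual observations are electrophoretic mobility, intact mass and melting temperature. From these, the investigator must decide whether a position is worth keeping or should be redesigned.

A fair decision depends on how the protein was isolated. A C-terminal His tag is attractive because it selects against chains terminated at the amber codon. However, tagging followed by nickel chromatography can yield dimers and oligomers, making a suitable position appear defective.

The default is therefore to omit the tag from the gene, as subsequent cleavage may follow the damage. Purify by ion exchange, choosing resin and pH from the protein's isoelectric point and stability. For myoglobin, use cation exchange in 20 mM potassium phosphate at pH 6.0, with a gradient from 10 to 500 mM NaCl. Exclude truncated products, incubate overnight near pH 8.5 to favor closure, and transfer to neutral buffer.

Assessment follows this incubation. Staples spanning distant residues increase gel mobility. Chloroacetamide closure removes 36 Da, whereas the other reactions are mass-neutral and require iodoacetamide to reveal free cysteine. Stability, cofactor retention and activity need separate measurements.

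The tag effect is unexplained, and its generality beyond myoglobin is uncertain. Proteins that are difficult to isolate untagged warrant a comparison of both routes.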